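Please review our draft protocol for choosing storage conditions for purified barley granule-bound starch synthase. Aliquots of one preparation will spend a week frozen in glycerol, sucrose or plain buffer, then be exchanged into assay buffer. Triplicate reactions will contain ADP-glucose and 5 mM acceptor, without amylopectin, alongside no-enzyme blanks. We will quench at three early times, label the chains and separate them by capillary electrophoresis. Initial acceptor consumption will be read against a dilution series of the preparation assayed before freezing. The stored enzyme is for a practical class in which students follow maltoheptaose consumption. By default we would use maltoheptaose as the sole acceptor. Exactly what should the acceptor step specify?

I need the storage condition that best preserves what the students will measure, which is maltoheptaose consumption. Granule-bound starch synthase normally works inside a starch matrix, and amylopectin can change its activity and how processively it extends chains. A soluble acceptor alone might therefore miss damage to its native function. But the class will not test that function, and adding amylopectin would introduce a competing acceptor. Likewise, consumption counts chains extended at least once and can understate total glucose transfer, but it is exactly the quantity I want preserved.

Could the cryoprotectants distort the ranking? Glycerol and sucrose change viscosity and enzyme stability, and sucrose could hydrolyse during acidic labelling to give reducing sugars that take up dye. The aliquots are exchanged into assay buffer first, though, so little should remain, and labelled monosaccharides migrate well away from maltoheptaose. The exchange could lose some protein, but every arm undergoes it, and enzyme lost through storage-induced aggregation is a real loss for the class.

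Next I consider the substrates. Maltoheptaose can also feed a contaminating amylase or glucosidase, which no-enzyme blanks would not reveal. However, the enzyme is purified, and electrophoresis will already show whether the products are longer or shorter chains. The blanks cover acceptor impurities and chemical breakdown during quenching and labelling. Released ADP can inhibit the enzyme, and elongated products can compete as acceptors, but early sampling limits both, and three times will expose curvature.

I don't know whether 5 mM saturates this enzyme, and it needn't. The concentration is the same throughout, and the dilution series measured before freezing converts consumption into retained activity under those conditions, while showing how small a change is detectable.

I see no appreciable risk that this acceptor would select the wrong storage condition for the practical. I would keep the default and specify maltoheptaose as the sole acceptor at 5 mM final concentration, without amylopectin, identically in stored samples, blanks and the reference dilution series.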